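When a diet or medium is simplified, something needed can drop out unnoticed, and the resulting weakness gets blamed on the subject or the treatment.

Gut bacteria from mice show almost no labelling for new DNA when incubated in diluted fecal liquid, probably because it cannot sustain replication. Mixing in an equal volume of rich broth reveals that they are able to replicate.

Mouse pups taken early from their mothers become light and high in stress hormone on recovery gel, yet remain near normal on moistened chow. What looks like an effect of separation is possibly malnutrition. In both cases, the provisions shape the verdict.

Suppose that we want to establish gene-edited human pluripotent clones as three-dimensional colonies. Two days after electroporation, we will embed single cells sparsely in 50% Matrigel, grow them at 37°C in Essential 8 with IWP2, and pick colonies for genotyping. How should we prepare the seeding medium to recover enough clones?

The parts line up as follows.

| Case | Lean provision | Tempting conclusion |
|---|---|---|
| Bacteria | Fecal liquid | They cannot replicate |
| Pups | Recovery gel | Separation caused the stress |
| Stem cells | Essential 8 | Editing killed them |

We therefore risk losing good clones and faulting the edit. These comparisons point towards the medium, but cannot identify an ingredient or show that the cells are starving.

The particular fact to learn is that Essential 8 has no albumin, and ROCK inhibition with Y-27632 alone can fail to rescue sparsely embedded cells. Albumin may be protective rather than nutritive. Together, the two can give survival comparable to 10% CloneR.

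Prepare Essential 8 with 1% human or bovine serum albumin, 10 µM Y-27632 and 2 µM IWP2. Use it both to suspend the cells and to cover the set gel, withdrawing albumin after 24 hours. Because labs report mixed results, first compare each supplement alone, both together and CloneR on unedited cells in triplicate.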